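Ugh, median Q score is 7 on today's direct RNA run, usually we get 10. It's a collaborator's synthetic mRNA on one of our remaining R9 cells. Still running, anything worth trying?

First ask whether the mRNA contains N1-methylpseudouridine or another modified base. Many synthetic mRNAs are fully substituted, which confuses the basecaller and could easily give Q7 on a healthy run. Keep it going while you check, in this order:

1. If pore occupancy, speed and read lengths look normal, modification is the best bet. Align a few thousand reads, including fails, and look for more errors than usual at and around U. That won't tell you which base is modified, since U is already error-prone and modified C can raise its errors too. If you added the RNA control strand, enolase reads near Q10 clear both the cell and the run.

2. An aging flow cell is next. Suspect it if the starting pore count was low, the signal is noisy or the control reads are also poor. A pore scan may recover yield, but better accuracy needs another cell.

3. Short or adapter-only reads can drag down the median. Plot quality against length, and if full-length reads are fine, filter and carry on. Check RNA integrity and the poly(A) tail before making another library.

Make sure raw signal is being saved, including for failed reads. The usual pass cutoff is Q7, so about half your data may be landing in the fail folder. If the RNA is modified, rebasecall with filtering off and try a smaller minimap2 seed, around k=10. You can still assess integrity and tail length, but verify the sequence from cDNA.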